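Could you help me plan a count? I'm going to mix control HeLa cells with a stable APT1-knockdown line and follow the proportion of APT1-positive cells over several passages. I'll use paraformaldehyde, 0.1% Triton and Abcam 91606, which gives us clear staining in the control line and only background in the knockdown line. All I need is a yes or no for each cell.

A hasty count of bright cells alone would confuse cell density with proportion, so count every nucleus too. Your staining can stay as it is. Triton misses endogenous APT1 in some labs' hands, and that is when SDS and heat retrieval is worth trying. Your signal already disappears on knockdown with this antibody in these cells, which is all that scoring requires. At each passage, photograph random fields at fixed settings, apply a cutoff above the knockdown background, and plot positive cells as a fraction of all cells.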